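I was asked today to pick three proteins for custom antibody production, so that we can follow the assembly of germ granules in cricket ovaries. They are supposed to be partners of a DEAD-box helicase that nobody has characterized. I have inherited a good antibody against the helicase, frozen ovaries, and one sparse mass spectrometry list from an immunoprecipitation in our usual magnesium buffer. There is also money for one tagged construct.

Before spending the antibody budget, I need to know whether that list missed partners that leave during ATP turnover.

My first impulse is to order the motif II E→Q mutant, since it traps Vasa complexes. But elsewhere that change can leave RNA clamped while weakening protein binding. My one construct should be full-length wild type.

I can try stalling the native complexes as I break the tissue. I'll replace the magnesium, which hydrolysis requires, with 1 mM EDTA and leave out ATP. A second portion gets 5 mM magnesium acetate, and a third gets magnesium plus AMP-PNP, since nucleotide could recruit some partners and evict others. Each will bind for an hour at 4°C and get three washes in its own buffer.

Chelation has little track record, so I'll inspect a silver-stained gel beside control IgG samples before trusting it. Then I'll send material with and without nucleotide for identification. Candidates that also bind purified helicase go to the top of my order, and the new antibodies' first job will be reciprocal immunoprecipitation.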